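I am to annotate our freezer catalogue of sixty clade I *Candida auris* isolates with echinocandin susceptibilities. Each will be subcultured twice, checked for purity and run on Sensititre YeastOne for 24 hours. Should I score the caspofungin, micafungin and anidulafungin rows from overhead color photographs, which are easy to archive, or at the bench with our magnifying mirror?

Sluggish recovery from freezing is the obvious concern, but two subcultures should take care of that.

What bothers me is that a photograph would preserve mainly an indicator's response. An indicator of metabolism can stay positive in cells that have largely stopped multiplying, so inhibition passes for resistance. Here the indicator is the pink dye, and the known trouble is with caspofungin: some *FKS1* wild-type isolates turn that whole row pink, just as mutants do. I would be cataloguing susceptible stocks as resistant.

So I will work at the bench. Where the caspofungin row changes color, I will take the first purple or blue well. Where it is all pink, I will ignore color, inspect the well bottoms, and record the lowest concentration with about 50% less growth than the drug-free control, noting the endpoint used. This is off-label, so I will validate it on sequenced strains first. Micafungin and anidulafungin stay on color, and either MIC above 0.25 mg/L sends the isolate for *FKS1* sequencing.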